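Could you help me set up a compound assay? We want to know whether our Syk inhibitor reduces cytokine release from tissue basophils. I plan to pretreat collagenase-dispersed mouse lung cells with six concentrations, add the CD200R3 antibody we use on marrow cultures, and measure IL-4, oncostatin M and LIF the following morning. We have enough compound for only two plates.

Change the trigger first, or you may have no response to inhibit. Anti-CD200R3 (Ba13) at 1 µg/mL can fail to release any of these cytokines from dispersed lung, even though the basophils transcribe the gene. Anti-FcεRIα (MAR-1) elicits all three without priming. Also harvest at 3 hours, since by 24 hours LIF is no longer elevated and spontaneous release is greater.

Laboratories have had mixed results, so check this before spending compound. Compare both antibodies with their isotypes at both times. If only MAR-1 raises IL-4, suspect the other antibody before your cells or ELISA.

For the assay, seed one million cells in 200 µL DMEM with serum per well of a 96-well plate. Pretreat with inhibitor or matched vehicle, add MAR-1 at 1 µg/mL, and include unstimulated and isotype wells. Check viability at harvest.

Calculate percent inhibition as 100 × (V − D)/(V − I), where V is MAR-1 with vehicle, D is MAR-1 with drug, and I is isotype with vehicle. Claiming a direct effect on basophils will require purified cells.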